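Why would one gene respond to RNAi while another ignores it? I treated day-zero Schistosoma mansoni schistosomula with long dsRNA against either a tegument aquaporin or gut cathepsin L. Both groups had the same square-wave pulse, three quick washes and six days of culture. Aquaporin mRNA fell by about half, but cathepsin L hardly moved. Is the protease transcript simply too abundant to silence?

Your washes could explain the whole pattern. A pulse alone tends to halve tegument transcripts while taking just 0–15% off gut ones. Strong silencing at this age needs dsRNA to remain available, apparently because the larvae ingest it from very early on.

Omit electroporation and incubate them with 30 µg/ml dsRNA throughout the six days. Both genes should then fall by more than three quarters. Not every group sees the same thing, so test both procedures on one split batch, with matched irrelevant-dsRNA controls, before blaming abundance.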